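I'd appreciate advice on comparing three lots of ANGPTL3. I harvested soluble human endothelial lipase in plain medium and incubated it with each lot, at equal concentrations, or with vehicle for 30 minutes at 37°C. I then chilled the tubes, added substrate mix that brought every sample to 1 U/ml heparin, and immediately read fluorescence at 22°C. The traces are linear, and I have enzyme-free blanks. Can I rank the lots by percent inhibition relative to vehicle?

Data like these arise in two stages. During the warm incubation, the lipase loses some activity spontaneously and loses more through ANGPTL3. During the cooler reading, whatever remains active cleaves substrate, so the slope reports how much survived.

Heparin complicates this when it is present during the first stage. There it can speed spontaneous loss while shielding the enzyme from ANGPTL3, and those tubes need their own incubated baseline. Yours went in afterward, at the same concentration in every sample. It cannot undo inhibition that has already happened, and your straight traces show that activity held steady during the reading. The vehicle control is therefore the right reference.

Go ahead with the ranking. Fit a slope to each trace, subtract the enzyme-free slope, and calculate percent inhibition as 100 × (1 − lot slope / vehicle slope). Average across independent incubations and show the spread, treating lots as tied when their differences are within that variation. If all three inhibit almost completely, repeat at lower concentrations to separate them.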